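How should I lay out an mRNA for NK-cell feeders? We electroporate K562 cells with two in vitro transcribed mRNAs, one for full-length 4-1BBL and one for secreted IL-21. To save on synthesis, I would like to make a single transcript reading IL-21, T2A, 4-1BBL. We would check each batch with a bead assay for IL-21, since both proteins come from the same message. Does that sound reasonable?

Start with 4-1BBL, then T2A, then IL-21 with its own signal peptide. A type II protein translated after a secreted one can lose almost all surface expression while secretion carries on, so your beads could pass a bad batch. Using mRNA leaves that shared reading frame in place. The short T2A tail on the ligand is probably the smaller risk. This is extrapolated from plasmids pairing 4-1BBL with IL-12, so try both orders against your two-mRNA mix, and stain intact cells as well as measuring IL-21.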